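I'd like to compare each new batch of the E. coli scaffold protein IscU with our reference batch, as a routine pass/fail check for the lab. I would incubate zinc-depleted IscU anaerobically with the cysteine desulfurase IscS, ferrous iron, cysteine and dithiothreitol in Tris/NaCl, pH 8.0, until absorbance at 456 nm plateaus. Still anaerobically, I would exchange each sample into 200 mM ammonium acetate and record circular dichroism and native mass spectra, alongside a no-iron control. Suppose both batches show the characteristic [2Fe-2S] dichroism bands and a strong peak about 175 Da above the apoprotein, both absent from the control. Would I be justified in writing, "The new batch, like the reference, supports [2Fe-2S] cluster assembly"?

The statement is qualitative: it requires that each batch can acquire a [2Fe-2S] cluster under the assembly conditions. The question is whether anything else could produce the stated observations.

Absorbance at 456 nm is ambiguous, because iron, sulfide and dithiothreitol can form coloured complexes or colloidal iron sulfide. Here it only determines when to stop the incubation. Buffer exchange removes small complexes, and nonspecific iron sulfide would not give the characteristic dichroism of a cluster in a chiral protein site. The pyridoxal phosphate of IscS does give visible dichroism, but it is also present in the no-iron control, which lacks the bands.

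Two iron and two sulfur atoms add about 176 Da, consistent with the observed shift after allowing for displaced protons. A mass alone could be mimicked by a combination of metal and sulfur adducts. However, sulfur-only adducts or residual zinc would also be expected in the control, and adventitiously bound iron would not explain the dichroism. The two methods therefore cover each other's weaknesses, with dichroism identifying the cluster type in solution and the mass placing it on IscU.

Exchange into ammonium acetate and ionization could damage a labile cluster, although anaerobic handling limits this. Such loss would tend to cause a false failure, whereas both batches are supposed to give positive results. Formation of the cluster during electrospray is excluded as the explanation by its presence in the solution spectrum. A cluster carried through from purification is likewise excluded, since it would appear without added iron.

Finally, incubation to a plateau could hide a slower batch, and native peak heights do not directly measure the active fraction. These limits would matter for a claim of equal rate, occupancy or transfer activity. The proposed sentence claims none of them, and a strong holoprotein peak together with clear dichroism bands is not plausibly due to a trace of functional protein.

Given those results, it is justified to write, "The new batch, like the reference, supports [2Fe-2S] cluster assembly." The check can be adopted as planned.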